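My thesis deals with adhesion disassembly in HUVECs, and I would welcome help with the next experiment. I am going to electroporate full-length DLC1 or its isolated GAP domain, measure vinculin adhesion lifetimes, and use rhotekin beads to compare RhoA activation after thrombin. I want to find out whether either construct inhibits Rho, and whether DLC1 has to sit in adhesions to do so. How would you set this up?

Film Rho activation in the expressing cells as you add thrombin, using total internal reflection fluorescence (TIRF) and the sensor dT-2xrGBD. Full-length DLC1 blocks the basal response in HUVECs, but beads incubated with whole-culture lysate still recover plenty of activated RhoA. The cytoplasmic GAP domain also blocks the basal response, so adhesion recruitment is unnecessary.

Add empty vector and catalytically dead R677E to your constructs, and choose cells with faint sensor fluorescence. Capture a 3-minute baseline and a 12-minute response at one frame every 10 seconds. Measure within a mask that follows the cell, scale to that cell's baseline, and read off the 2-minute value. Control cells brighten by around half. Use vehicle and an inert membrane label to check for shape effects.

Electroporation can leave many cells negative, so count them and sort if necessary before comparing beads and TIRF at the same moment. Avoid using adhesion size as a substitute, because thrombin enlarges adhesions despite the block.

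Let TIRF decide which constructs inhibit Rho, then compare vinculin lifetimes between those groups.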